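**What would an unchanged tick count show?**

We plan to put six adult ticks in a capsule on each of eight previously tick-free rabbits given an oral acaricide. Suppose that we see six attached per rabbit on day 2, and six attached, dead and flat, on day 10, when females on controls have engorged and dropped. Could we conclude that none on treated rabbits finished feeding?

**Best answer**

Reading departures from two totals can fail when newcomers fill the vacancies. Immune cell numbers in a mouse's abdomen, for instance, can look normal despite impaired migration, possibly because entry and exit both slow. With larval ticks, overlooked or late feeders replace those that leave, inflating efficacy.

That requires ticks outside your first count. You apply six and see six, so there are none. Any departure would leave five or fewer, and the dead cannot finish later.

Yes, your subtraction would hold. Report that no ticks completed feeding on any of the eight treated rabbits, alongside the control results.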